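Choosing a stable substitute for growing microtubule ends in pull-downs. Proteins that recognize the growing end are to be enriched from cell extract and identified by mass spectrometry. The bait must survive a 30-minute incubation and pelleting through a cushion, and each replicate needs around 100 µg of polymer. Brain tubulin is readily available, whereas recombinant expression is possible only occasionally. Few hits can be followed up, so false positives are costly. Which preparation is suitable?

Use GMPCPP brain microtubules, which survive pelleting and scale easily. Polymerize 20 µM tubulin with 0.5 to 1 mM GMPCPP in BRB80 at 37 °C for an hour, cycling twice to displace GDP. Keep them warm.

- Compare against GDP microtubules from the same batch, with matched polymer mass and taxol in both, although taxol may blunt lattice differences. Run at least three replicates and a no-bait control.
- Expect to miss some end binders, since EB proteins prefer GTPγS lattices, which are harder to prepare in bulk.
- Save recombinant hydrolysis-deficient tubulin for retesting hits against matched wild type. Use 20% αE254Q with 80% αE254N, since single mutants have lattice abnormalities that could mislead. That ratio is for human α1B/βIII, so tune it to your wild-type growth speed. The mixture is the better primary bait if yield allows or EB-dependent proteins are your main target.

Before committing to a hit, confirm that it tracks growing ends.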